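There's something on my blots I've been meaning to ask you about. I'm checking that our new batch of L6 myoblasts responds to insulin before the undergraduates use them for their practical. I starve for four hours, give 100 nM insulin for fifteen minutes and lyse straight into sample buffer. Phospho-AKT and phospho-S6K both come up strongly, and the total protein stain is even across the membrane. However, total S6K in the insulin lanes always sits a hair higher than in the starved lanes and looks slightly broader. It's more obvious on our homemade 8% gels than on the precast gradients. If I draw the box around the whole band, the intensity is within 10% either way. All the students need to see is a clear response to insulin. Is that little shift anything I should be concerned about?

No, that shift is just what you'd expect from cells that respond well to insulin. S6K becomes phosphorylated at several sites, which slows it on SDS-PAGE. Your total antibody sees a mixture of phosphorylated forms, so the band sits higher and looks broader. A straight 8% gel usually separates those forms better than a gradient does.

Boxing the whole band is the right way to measure it, and 10% either way is ordinary blot variation. With strong phospho-AKT and phospho-S6K and even loading, this batch is ready to use with your current protocol.

For the practical:

- Have the students run starved and insulin samples side by side. Use the gradients for a tidier total S6K band, or the 8% gels if you'd like them to spot the shift as extra evidence of phosphorylation.
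- If they quantify, ask them to use the same size box in every lane, tall enough to include the upper forms.
- Keep the stock cells subconfluent and freeze a few vials at this passage, since L6 cells start to differentiate when crowded.

If you'd like a demonstration lane, add 20 to 100 nM rapamycin for 30 minutes before the insulin. S6K should drop back to the lower position and lose its phospho signal, while phospho-AKT stays up.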